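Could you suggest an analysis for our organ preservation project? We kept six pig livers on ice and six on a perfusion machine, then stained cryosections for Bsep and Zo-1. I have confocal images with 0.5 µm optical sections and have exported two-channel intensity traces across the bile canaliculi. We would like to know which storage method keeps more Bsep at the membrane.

Let Zo-1 tell you where to measure, using traces with two distinct, equally bright peaks. Total the Bsep from both sides in 0.5 µm windows centered on those peaks (M), the adjoining 0.5 µm outward (N), and 1 µm windows farther into the cytoplasm (F). Compare M/(N + F) with livers as replicates. Higher values mean better retention.

Exclude the canalicular center. Including it weakens group differences, probably because thin sections catch microvilli in some places and open lumen in others. For pig tissue, first verify that known retrieval lowers the ratio.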